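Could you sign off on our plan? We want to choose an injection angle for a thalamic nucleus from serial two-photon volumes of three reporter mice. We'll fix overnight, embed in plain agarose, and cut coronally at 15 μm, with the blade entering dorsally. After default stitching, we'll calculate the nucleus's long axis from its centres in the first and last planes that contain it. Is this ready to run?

Your axis joins two points separated by a long series of cuts. In anything assembled layer by layer, slips too small to notice become a slope if they favour one direction.

These stacks can do just that: adjacent planes agree well, yet the whole wanders by as much as a few hundred microns, largely along one axis. The blade's repeated push is probably responsible, so I would suspect your dorsoventral coordinate most. A 200 μm shift over 1.5 mm would misdirect your needle by up to about 8°, and three identically mounted brains could agree on the wrong angle.

Change the embedding first, because the tissue can't tell you which part of its slant is real. Add 90 μm fluorescent agarose beads, a few hundred per plane. Being spheres, they keep one lateral centre through several sections. Fit those centres, keep beads found in at least two physical sections, and solve jointly for every plane's offset, holding one at zero. Subtract the offsets, and confirm that beads left out of the fit stand upright before you calculate the injection angle.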